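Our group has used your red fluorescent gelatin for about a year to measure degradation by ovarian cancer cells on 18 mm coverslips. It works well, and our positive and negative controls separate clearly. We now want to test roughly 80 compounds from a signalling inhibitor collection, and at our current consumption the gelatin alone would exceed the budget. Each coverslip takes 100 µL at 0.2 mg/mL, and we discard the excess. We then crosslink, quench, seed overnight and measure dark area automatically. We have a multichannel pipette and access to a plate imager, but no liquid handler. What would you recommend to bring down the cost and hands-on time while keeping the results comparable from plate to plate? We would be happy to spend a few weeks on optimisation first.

Move to glass-bottom 96-well plates and dilute the label with plain gelatin.

- Test one part labelled to two, four or nine parts unlabelled, keeping 0.2 mg/mL total. At one plus four, 40 µL per well uses 1.6 µg of labelled gelatin instead of 20 µg.
- Coat by multichannel using one warm master mix and fixed timings, keeping your crosslinking and quenching steps.
- Fill edge wells with PBS, and put six vehicle and six GM6001 wells on every plate for normalisation.
- Choose the leanest mix that matches your coverslip results across three days, ideally with Z′ above 0.5.

Screen at one concentration on two separate days, adding compounds after attachment. Measure dark area per nucleus, flag cell loss and confirm hits with dose responses on coverslips. Skim each compound's raw images for sharp, bright-rimmed gaps and score these separately, since altered adhesion or contractility may make cells tear the gelatin, adding dark area that can mask inhibition.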